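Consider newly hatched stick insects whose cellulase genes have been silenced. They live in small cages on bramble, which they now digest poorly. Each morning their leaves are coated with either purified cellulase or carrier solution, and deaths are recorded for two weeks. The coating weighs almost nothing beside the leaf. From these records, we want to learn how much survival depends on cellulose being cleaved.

Add inactivated cellulase and an unrelated protein, both at the active enzyme's mass, and plan for intermediate survival in each. This follows from what a nymph can absorb.

Its protein supply is aL + d, where L is leaf protein eaten, a is the accessible fraction, and d is the coating eaten. When a is small, d can rival aL despite being tiny beside L.

Carrier supplies aL. Either control protein supplies aL + d. Active enzyme opens cells, raising a to A, and supplies AL + d. Subtracting carrier leaves (A−a)L + d, which mixes two benefits. Subtracting inactivated enzyme isolates catalysis, while unrelated protein minus carrier isolates d.

Survival should therefore have three levels. If you assume 30% and 80% at the extremes, start with 55% between them. For 80% power at two-sided α = 0.05, survival proportions p and q require n ≈ 7.85[p(1−p) + q(1−q)]/(p−q)², or about 60 per group here. Multiply by 1 + (m−1)ρ for m cagemates with correlation ρ.

This mechanism is inferred from limited evidence, so pilot the middle level.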